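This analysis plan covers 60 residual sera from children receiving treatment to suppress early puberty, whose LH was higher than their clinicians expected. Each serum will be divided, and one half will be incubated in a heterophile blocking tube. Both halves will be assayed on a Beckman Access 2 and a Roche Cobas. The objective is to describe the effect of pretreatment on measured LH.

Blocking tubes can spuriously elevate Access LH, leaving most sera nearly unchanged while multiplying a minority roughly 2 to 40 times. We will therefore not model a uniform percentage reduction.

The primary outcome will be the proportion of treated/untreated ratios of at least 2 on each analyzer. We will also show every ratio on a log scale, with the median, range, and proportion halved. Increases absent from Cobas will be classified as probable tube artifacts, never as corrected concentrations. Because prior evidence is narrow, several interference-free sera will undergo identical testing.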